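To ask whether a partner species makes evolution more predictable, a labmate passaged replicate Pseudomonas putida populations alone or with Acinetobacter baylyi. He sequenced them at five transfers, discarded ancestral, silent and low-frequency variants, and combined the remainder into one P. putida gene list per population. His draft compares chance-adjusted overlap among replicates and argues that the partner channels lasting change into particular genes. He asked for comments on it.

Repeat the comparison using only mutations detected at two or more transfers within a population, applying that rule before collapsing to genes. The draft's claim depends on this check. Jaccard overlap divides shared genes by all genes in a pair, so populations grown alone would score lower simply by having more private, once-seen mutations. Your frequency filter admits any that rose high for one sample, and the chance adjustment does not take them out of the union.

Put the original and filtered treatment differences side by side, each tested by permuting population labels. Add the number of genes removed from each population, and check it against treatment, coverage and batch. If the solitary populations lose more and the difference approaches zero, transient calls are the likely explanation. If it holds, they cannot be the whole explanation. Judge this by the size of the difference, since losing significance does not demonstrate equality.

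There is little evidence on how large this dilution typically is, so let your own paired analyses show it. With five samples you may also drop real late sweeps, so try restoring high-frequency mutations first seen at the last transfer.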